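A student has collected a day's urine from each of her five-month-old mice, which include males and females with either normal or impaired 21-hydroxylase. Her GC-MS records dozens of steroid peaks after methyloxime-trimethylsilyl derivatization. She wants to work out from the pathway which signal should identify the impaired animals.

Without adrenal CYP17A1, the blocked pathway accumulates progesterone, mass 314. Reduction gives tetrahydroprogesterone, 318. Mice then hydroxylate further than human metabolism predicts: three oxygens, tentatively at positions 6, 11 and 16, give 366. Derivatizing one ketone and four hydroxyls gives 366 + 29 + 288 = 683.

She should seek this trihydroxylated tetrahydroprogesterone in full scans, comparing genotypes within each sex and checking spectrum and retention index, since calculated mass cannot prove identity. It marks deficiency in both sexes. Tetrahydrocorticosterone falls informatively only in females, being undetectable even in normal males.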